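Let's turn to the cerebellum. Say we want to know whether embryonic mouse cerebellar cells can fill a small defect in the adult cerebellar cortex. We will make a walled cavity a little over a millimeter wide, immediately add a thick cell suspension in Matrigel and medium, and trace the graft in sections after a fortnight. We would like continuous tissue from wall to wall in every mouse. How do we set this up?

Most of you would reach for plenty of Matrigel, reasoning that a firm plug makes a good graft. In the adult mouse cerebral cortex, that reasoning lets you down. Dense embryonic forebrain cells in small, fresh cavities often end up separated from the host by gaps when the Matrigel-to-medium ratio is 1:2 or 1:3. At 1:4, sizes are steadier. And don't just keep diluting, because 1:4 grafts are larger than those at 1:5 as well as those at 1:3.

We are changing both the cells and the site, so here this is something to look for. Even in the cerebral cortex, experience is mixed across laboratories.

Our first attempt, then, uses 10 microliters of Matrigel for every 40 of cold medium. We control the bleeding, fill, top off as the level drops, and leave ten to thirty minutes for setting. Several mice get that mix, and several get our house recipe, with everything else matched. We score size, scatter and gaps without knowing which is which. If the house recipe ties or wins, we keep it. Otherwise, we use 1:4.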